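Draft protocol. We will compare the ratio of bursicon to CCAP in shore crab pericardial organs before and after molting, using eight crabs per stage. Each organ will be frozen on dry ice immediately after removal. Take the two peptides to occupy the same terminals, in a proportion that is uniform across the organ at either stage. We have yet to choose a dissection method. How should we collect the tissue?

Comments. Degradation during a long session is the obvious worry, but immediate freezing deals with it.

The plan also draws conclusions from tissue that may come out incomplete. This distorts a ratio when the missing piece is richer in one component than the other. Ecdysis-triggering hormone suffers in just this way: it is concentrated on bars that tear off easily, especially around the molt, so dissection can simulate about 95% depletion while CCAP barely moves.

A recovery control has to share its target's location, and here it does. Any lost piece takes both peptides in proportion, leaving their ratio unchanged. Ordinary dissection will serve.

1. Remove the organs in chilled saline and freeze them as planned.
2. Keep torn organs along with whole ones.
3. Assay both peptides from each extract.
4. Compare stages using one ratio per crab.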